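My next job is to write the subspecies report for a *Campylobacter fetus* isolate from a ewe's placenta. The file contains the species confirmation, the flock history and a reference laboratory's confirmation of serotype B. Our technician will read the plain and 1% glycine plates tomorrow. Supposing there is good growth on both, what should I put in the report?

I would ordinarily read that pattern as subsp. *fetus*, so I only need to decide whether anything here makes that unreasonable.

The reading goes wrong when glycine growth is the sole evidence and the isolate is really a tolerant *venerealis*. Among mammalian isolates, that subspecies, including biovar intermedius, can grow at 1%, although the evidence is slim and the frequency unsettled. With only a plate result, I could not tell the two apart. With a bovine reproductive isolate, I would be arranging genetic confirmation.

This sheep isolate, however, is confirmed as serotype B. Subsp. *venerealis* belongs to serotype A, whereas *fetus* includes both A and B. An A or AB result would have left my question open, but B supports *fetus* independently of the plate. Extra glycine concentrations and a panel of controls would take time to address a doubt that the file already answers.

If both plates show good growth, I will report subsp. *fetus* as usual, citing the glycine result together with the serotype.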